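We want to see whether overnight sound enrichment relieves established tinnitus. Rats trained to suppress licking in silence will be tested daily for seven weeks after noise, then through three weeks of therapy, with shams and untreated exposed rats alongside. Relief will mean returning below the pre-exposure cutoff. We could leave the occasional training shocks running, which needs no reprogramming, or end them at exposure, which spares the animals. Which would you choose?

The choice turns on your definition of success, which is a return to a level of performance originally maintained by a penalty. Take such a penalty away and the animal learns a new, looser normal. It then has no reason to return to the old level, even when whatever disturbed it has gone.

Without shock, your shams would rise past the cutoff, and you would enroll rats that had no lasting tinnitus. Worse, a rat truly relieved by enrichment would probably go on licking in silence. An effective therapy could appear useless.

Choose the first option. Tinnitus-like licking can persist under mild, intermittent shock, while shams remain suppressed. Hold each rat at the smallest one-second current that interrupts licking, commonly 0.25–0.75 mA, and never deliver it in the opening two seconds of silence. Punish half of silent licks or fewer, with ceilings of two per preceding band and ten per session. Keep this identical from baseline through therapy in all groups. Stability is established for about seven weeks, so keep watching the shams beyond that. Since some rats remit or may relearn under shock, judge enrichment against your untreated exposed rats on that same schedule.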